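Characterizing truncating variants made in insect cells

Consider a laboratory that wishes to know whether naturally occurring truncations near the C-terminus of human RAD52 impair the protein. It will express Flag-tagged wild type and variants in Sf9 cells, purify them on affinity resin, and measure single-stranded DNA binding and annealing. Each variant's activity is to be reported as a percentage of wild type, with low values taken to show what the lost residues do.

Such percentages can reflect how a protein assembles as well as which residues it lacks. Recombinant RAD52 can contain open and closed rings that are indistinguishable by SDS-PAGE. In one laboratory's untagged bacterial protein, closed rings have roughly a tenth of the affinity for single-stranded DNA and anneal it less effectively, and deleting residues 239–290 or 401–418 makes them more abundant. Flag-tagged Sf9 protein can also give two chromatographic peaks, but the activity differences and the effect of truncation must be checked for this material. Laboratories also differ over RPA stimulation and over the forms present, with some preparations showing only closed rings.

First, profile every protein, wild type included. Apply it to a high-resolution cation exchanger in 25 mM HEPES pH 7.0 with reductant and elute with 0.2–0.6 M NaCl. When two peaks appear, hold the salt at the earlier one for five column volumes, then complete the gradient. Pass each pool separately through gel filtration.

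Next, identify the pools from electron microscopy class averages. Open rings normally emerge first, but tags and truncations can shift elution, and mass photometry cannot settle the assignment.

Then equalize ring concentrations, allowing ten subunits for an open ring and eleven for a closed one. The result is nominal, because open rings may contain fewer subunits and smaller species can outnumber rings at 10 nM protein.

Finally, measure binding for each pool, and assay annealing in magnesium buffer using 0.33 nM 68-nucleotide strands, both alone and with 0.33 nM RPA. Too much RAD52 inhibits annealing, so begin the titration below one ring per strand. Comparing the wild-type pools with each other reveals whether form affects activity in this material.

A variant that shares no form with wild type cannot have its defect attributed solely to the missing residues. For all others, report the proportions of the forms and express activity relative to wild type of the same form, preferably open.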